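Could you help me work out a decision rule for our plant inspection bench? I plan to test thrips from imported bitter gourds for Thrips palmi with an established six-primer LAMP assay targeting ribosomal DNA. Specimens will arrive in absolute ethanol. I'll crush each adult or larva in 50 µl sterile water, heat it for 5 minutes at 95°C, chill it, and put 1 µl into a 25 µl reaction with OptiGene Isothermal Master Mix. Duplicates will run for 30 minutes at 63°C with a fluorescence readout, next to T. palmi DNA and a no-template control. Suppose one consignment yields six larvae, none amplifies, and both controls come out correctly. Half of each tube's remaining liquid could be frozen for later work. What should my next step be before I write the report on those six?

Let's start with what LAMP needs from a sample. An assay set up on purified DNA relies on enough accessible target and little that hinders the polymerase. Our positive control shows that the reagents work, but it never went through the crushing step, so we need to ask whether a boiled larva has those properties.

First, is there enough template? Even a small larva has roughly thousands of cells, each with many ribosomal repeats. We test one fiftieth of the extract, so releasing only a tenth of the DNA should still give us roughly hundreds to thousands of copies, or more. Ethanol preserves DNA well, larvae are soft, and heating opens cells and inactivates most nucleases. We could miss a tiny larva with the pestle, but missing all six is unlikely if we check under magnification.

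Next, could we be carrying over inhibitors? A larva weighs roughly tens of micrograms at most, so its tissue and gut contents are diluted more than ten-thousandfold in the reaction. Even a whole microlitre of clinging ethanol would end up below 0.1%. LAMP tolerates crude extracts well, and neither amount should come close to silencing a multicopy target. Larvae also carry the same ribosomal sequence as adults, so life stage doesn't affect primer recognition.

The likeliest reading is therefore that these six are not T. palmi. Our next step is simply to freeze the labelled extracts and write the report, with no need to purify or retest first. The rule can be that valid controls and two negative duplicates from a visibly crushed specimen mean "T. palmi not detected by LAMP", while discordant duplicates or failed controls mean a repeat. We should word the result for the six larvae tested, since it neither names their species nor shows that the whole consignment is free of T. palmi.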